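A microscopist probing an artery naturally assumes that its lining carries a sugar-rich coat throughout. Some patches have no detectable coat, but the fitted model obligingly assigns them a thin one. A loss of coverage is then reported as a loss of thickness.

A geneticist may assume just as readily that twice the generations means twice the log depletion of a strain. When that fails, for reasons still uncertain, per-generation scores produce false hits on which replicates agree. Both analysts have dictated a model's form, and their estimates pay for the misfit.

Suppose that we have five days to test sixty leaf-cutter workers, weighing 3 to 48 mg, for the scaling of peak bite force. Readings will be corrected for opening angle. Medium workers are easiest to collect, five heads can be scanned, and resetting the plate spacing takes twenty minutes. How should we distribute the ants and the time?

The convenient schedule, mostly medium ants at one spacing, would force us to assume a universal force-angle curve. That corresponds to the unbroken coat or the strict proportionality, with the misfit landing in the exponent. Extra replicates would only make a biased slope more precise.

The schedule must allow the optimum to differ with size. Small workers probably peak at wider angles, although only one species supports this, so a universal curve may flatten the slope when proper correction would steepen it. Choose five size classes, scan one head from each, and test twelve ants within about 25% of each scanned ant's mass. Run every class at several spacings, and fit its optimum before correcting any forces.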